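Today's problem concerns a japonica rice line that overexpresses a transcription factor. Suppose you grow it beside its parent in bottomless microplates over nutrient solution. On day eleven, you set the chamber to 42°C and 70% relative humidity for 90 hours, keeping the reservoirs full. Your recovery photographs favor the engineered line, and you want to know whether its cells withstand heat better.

A quick yes would credit tougher cells for what may be slower water loss. During days of heat, rice shoots can dry out lethally while their roots sit in liquid. Nearly saturated air can keep more alive, even with less evaporative cooling. So heat both lines again, at 70% and close to 100% humidity, changing nothing else. If the parent catches up in moist air while some plants still die, water retention probably explains the ground it gained. A lasting lead suggests further protection. Evidence across cultivars is lacking, so check leaf water content too.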